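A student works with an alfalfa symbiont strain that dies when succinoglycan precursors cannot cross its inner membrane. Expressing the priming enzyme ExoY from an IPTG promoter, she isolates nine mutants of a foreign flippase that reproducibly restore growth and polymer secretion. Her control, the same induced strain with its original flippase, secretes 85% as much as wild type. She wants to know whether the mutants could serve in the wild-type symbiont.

**Does 85% imply that the mutants need little spare capacity?**

No. That figure comes from an efficient flippase, and later steps might cap secretion, hiding a larger difference in precursor supply.

**What might happen with ExoY normally regulated?**

Many mutants, possibly most, could fail, because barely adequate transport was enough to pass selection.

**How should she find out?**

She should install all nine individually at the flippase locus, with native exoY regulation and an induced backup flippase. She then compares colony counts and sizes with and without inducer, confirming successes by deleting the backup.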